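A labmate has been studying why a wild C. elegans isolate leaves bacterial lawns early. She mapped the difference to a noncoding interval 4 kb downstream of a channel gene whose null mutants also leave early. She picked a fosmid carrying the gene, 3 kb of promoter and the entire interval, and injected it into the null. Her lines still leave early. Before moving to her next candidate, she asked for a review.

Repeat the injection with overlapping fosmids that together reach roughly 25–40 kb beyond each end of the gene. They can recombine within the array to rebuild the locus. Her upstream flank particularly needs extending, even though the variant lies downstream. Mapping reveals only where strains differ, so an essential enhancer shared by both could lie far outside her clone. Dropping the candidate now would be premature.

She should confirm the gene with independent alleles and complementation tests, then inject each fosmid at about 10 ng/µL with a fluorescent marker. Each fosmid alone, a compact gene fragment and the marker alone belong in the same experiment. Lawn leaving should be scored in at least three independent lines per mixture, with at least three assays each.

If only the combination rescues, she can trim each end and check that disrupting the channel gene abolishes rescue. If nothing does, she should widen the span or try complex genomic carrier DNA. The suggested distances rest on one locus, so her own trimming must establish what this gene needs.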